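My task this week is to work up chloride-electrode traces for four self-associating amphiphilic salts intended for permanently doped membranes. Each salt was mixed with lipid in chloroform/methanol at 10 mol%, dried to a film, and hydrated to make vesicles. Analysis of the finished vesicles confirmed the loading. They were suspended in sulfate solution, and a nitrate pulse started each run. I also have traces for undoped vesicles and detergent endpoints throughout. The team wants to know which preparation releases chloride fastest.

Would a flat trace need retesting from DMSO? That concern arises when such salts are added to finished vesicles, where a plain-water stock can hide activity. Reports on that effect are mixed, so I would compare stock solvents in such an experiment. These salts, however, went into the lipid film, and their loading is confirmed. There is no aqueous stock to blame. I will normalize each trace to its detergent endpoint, subtract the undoped control, and rank the initial rates, reporting them as results for preincorporated compounds at 10 mol%.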